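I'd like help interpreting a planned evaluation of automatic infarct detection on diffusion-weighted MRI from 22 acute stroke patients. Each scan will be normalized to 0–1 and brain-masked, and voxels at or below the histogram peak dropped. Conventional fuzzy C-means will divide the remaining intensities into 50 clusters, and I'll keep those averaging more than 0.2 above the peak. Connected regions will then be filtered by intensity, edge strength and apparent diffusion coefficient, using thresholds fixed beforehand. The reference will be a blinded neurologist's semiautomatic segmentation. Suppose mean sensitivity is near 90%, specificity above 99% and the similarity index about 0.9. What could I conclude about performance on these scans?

If these scores later proved misleading despite fixed thresholds and a blinded reference, one unchecked step would be the initialization of fuzzy C-means. Different starting values can give different cluster centers, and a single run would not reveal this.

However, the clustering here is one-dimensional and very fine. Fifty clusters across less than one intensity unit are spaced roughly 0.01 to 0.02 apart on average, and all those above a fixed cutoff are merged. The procedure therefore acts almost as a threshold at the peak plus 0.2. Another run might shift that boundary by about a cluster width, mainly changing rim voxels. Overturning a mean similarity of 0.9 would require substantial lesion volume to switch in several patients. A tiny or faint infarct might be affected, but acute infarcts are generally conspicuously bright, so an important change in the mean is unlikely.

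A second route is overreading specificity. Normal voxels vastly outnumber infarcted ones, and 1% of a brain is roughly 12 to 14 mL, which exceeds many infarcts. Specificity above 99% therefore says little alone. The similarity index ignores true negatives, however, and a value of 0.9 could not coexist with extensive false detection relative to lesion size.

The supported conclusion is that the method agrees closely with the neurologist's segmentation on these 22 scans, recovering about 90% of reference infarct voxels on average with little excess. Run-to-run variation is unlikely to alter that reading. Performance on other scanners or patient groups would need separate evaluation.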